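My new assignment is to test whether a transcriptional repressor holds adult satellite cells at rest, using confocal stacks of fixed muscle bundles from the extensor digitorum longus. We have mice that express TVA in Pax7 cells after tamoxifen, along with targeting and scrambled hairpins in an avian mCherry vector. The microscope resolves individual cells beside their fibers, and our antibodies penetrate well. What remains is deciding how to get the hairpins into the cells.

Switching to confocal stacks doesn't change my need for undamaged muscle. Injury would help RCAS infect, but would also wake the cells. Despite its preference for division, concentrated virus can reach enough of them through the circulation.

I'll give three daily tail-vein injections, starting three days after tamoxifen, and fix three weeks after the last. Scrambled-labeled cells should be above 95% Pax7+ and below 5% MyoD+. Extra MyoD and more labeled fibers per labeled single cell would signal lost quiescence.

Success varies between labs, so I'll check labeling in pilot bundles first.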